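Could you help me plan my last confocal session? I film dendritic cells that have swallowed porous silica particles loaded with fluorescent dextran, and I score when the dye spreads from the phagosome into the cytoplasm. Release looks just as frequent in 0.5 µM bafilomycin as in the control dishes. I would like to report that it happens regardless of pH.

Your movies support at most "strong acidification is not required". That dose can leave enough acidity to permit release, although findings vary between labs, so check yours.

Image matched particles carrying a pH probe for the whole recording, compare each with its starting signal and with vehicle, and calibrate using ionophores in known buffers. Then film vehicle, bafilomycin and ammonium chloride dishes, maintaining the lowest base dose that flattens the trace and confirming that dextran remains detectable. Claim independence only if release survives both with neutralisation verified. A block by base alone could reflect mild acid dependence, swelling or altered trafficking.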